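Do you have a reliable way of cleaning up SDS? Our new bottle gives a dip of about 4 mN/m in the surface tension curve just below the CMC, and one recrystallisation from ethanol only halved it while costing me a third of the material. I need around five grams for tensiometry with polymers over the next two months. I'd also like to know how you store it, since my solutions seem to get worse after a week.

The dip is almost certainly dodecanol, which is best removed by extraction with a solvent that barely dissolves SDS.

1. Start with about 12 g of dry powder, avoiding breathing the dust. Soxhlet extract it with hexane or light petroleum overnight in a fume hood, then dry it. Without a Soxhlet, stir and filter three times with about 100 mL each.
2. Dissolve it in ultrapure water at about 20% by weight and no more than 40 °C, then leave it at 4 °C overnight.
3. Filter with a chilled funnel, since the crystals redissolve on warming, and rinse with a little ice-cold water.
4. Freeze-dry or vacuum dry at room temperature to constant weight.
5. Measure from 4 to 12 mM. At 25 °C, you want a break near 8.2 mM, no minimum and little drift with time.

If a dip remains, recrystallise again. For stubborn traces, bubble clean nitrogen through a solution just below the CMC and discard the foam, then recheck the concentration by conductivity.

Your solutions probably deteriorate because hydrolysis regenerates dodecanol, especially when warm or acidic, and microbes can do the same. Keep the solid in tightly capped glass, desiccated in the fridge, and let it warm before opening. Make solutions on the day, and preweigh small portions so the main batch stays dry.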